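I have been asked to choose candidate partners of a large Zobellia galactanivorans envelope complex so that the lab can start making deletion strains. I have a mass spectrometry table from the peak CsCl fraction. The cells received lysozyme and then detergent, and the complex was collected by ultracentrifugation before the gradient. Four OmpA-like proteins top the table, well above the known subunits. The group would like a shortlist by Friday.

Tables like this record whatever sediments and bands together, associated or not. Lysozyme on whole cells can apparently leave peptidoglycan scraps that bundle OmpA-like proteins into big particles, so my top hits may be passengers. Before nominating genes, I will lyse with detergent first, resuspend the high-speed pellet in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA, incubate for 15 minutes at 37 °C, and pellet again to leave freed proteins behind. The evidence is thin, so I will run the old order alongside and see which hits persist.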